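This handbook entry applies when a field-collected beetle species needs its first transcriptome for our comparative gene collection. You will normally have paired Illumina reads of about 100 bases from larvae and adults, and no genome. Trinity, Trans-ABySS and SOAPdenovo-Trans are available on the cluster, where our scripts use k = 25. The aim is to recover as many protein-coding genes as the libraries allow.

1. Pick the assembler first, because it determines the trimming. Prefer Trinity or Trans-ABySS, which tolerate imperfect reads.

2. Run Rcorrector, since correction generally adds genes. Archive the raw files for variant calling.

3. For SOAPdenovo-Trans, always follow with Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Sacrificing nearly a quarter of the reads is worthwhile, because the usual gentle trim can halve its recovery of conserved BUSCO genes at k = 25. For the other two, trim gently to gain a little completeness.

4. Test strictly filtered SOAPdenovo-Trans runs at k = 21 and with multiple k-mers against Trinity. They can tie or win, although multiple k-mers may reduce contiguity and accuracy.

5. Include both life stages for coverage. Compare pooled assembly with merging and clustering separate assemblies, because merging can raise both complete and duplicated BUSCO counts.

6. Assemble under both trimming regimes, since these settings rest on limited plant data. Compare BUSCO recovery, complete open reading frames and read mapping. When all are poor, check adapters and tighten trimming before blaming depth.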